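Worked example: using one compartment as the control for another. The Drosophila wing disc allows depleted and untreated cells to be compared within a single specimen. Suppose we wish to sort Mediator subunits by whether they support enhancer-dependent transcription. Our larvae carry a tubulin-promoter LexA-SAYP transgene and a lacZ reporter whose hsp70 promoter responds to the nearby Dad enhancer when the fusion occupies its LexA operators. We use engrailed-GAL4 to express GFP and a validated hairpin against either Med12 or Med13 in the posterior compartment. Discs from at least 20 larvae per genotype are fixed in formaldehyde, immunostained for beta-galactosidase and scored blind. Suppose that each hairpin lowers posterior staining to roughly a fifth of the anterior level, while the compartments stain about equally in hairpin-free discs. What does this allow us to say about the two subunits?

The engrailed driver is active in posterior cells from early development, and these cells do not mix with their anterior neighbours. The hairpin therefore acts for days in a territory marked by GFP, while the anterior cells carry the same transgenes and share the same larva, fixation and antibody incubation. Taking a ratio within each disc cancels most variation in age and staining. The hairpin-free discs supply the other necessary comparison: the compartments normally stain equally, so the posterior deficit is not a built-in feature of the reporter pattern.

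Could the hairpins simply be shutting down transcription in general, including production of LexA-SAYP? To explain the result that way, output from a housekeeping promoter would have to fall severalfold. That would be a serious possibility after removing a structural subunit of core Mediator. Med12 and Med13, however, belong to the detachable kinase module and affect selected genes. Wing disc cells lacking them can still grow and divide, so a general collapse of this size is unlikely. The GFP marking the posterior cells also gives a rough indication that they remain able to express a transgene.

We can therefore read the result directly. Depleting either subunit removes about 80% of the reporter signal, a large effect to see across at least 20 larvae scored blind. Both Med12 and Med13 belong among the subunits that support Dad enhancer-dependent transcription in this SAYP-tethered system, and normal levels of one cannot make up for loss of the other. Their similar effects fit their working together, although the experiment does not establish direct contact with SAYP or the enhancer. Because RNA interference leaves some protein behind, the remaining fifth need not represent activity independent of them. Each subunit is needed for full activity of the reporter.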